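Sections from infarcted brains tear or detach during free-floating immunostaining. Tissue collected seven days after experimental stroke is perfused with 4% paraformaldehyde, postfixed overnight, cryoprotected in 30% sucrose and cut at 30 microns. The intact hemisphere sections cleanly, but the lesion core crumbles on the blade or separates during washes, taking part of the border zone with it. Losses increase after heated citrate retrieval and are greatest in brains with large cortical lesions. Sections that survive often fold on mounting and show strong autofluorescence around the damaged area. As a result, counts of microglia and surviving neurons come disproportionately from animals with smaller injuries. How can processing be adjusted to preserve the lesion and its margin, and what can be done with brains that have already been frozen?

Switch to staining on slides. At seven days the core is liquefying and has too little structure to survive free floating.

- For new brains, postfix for 24 to 48 hours after checking antibody tolerance. Embed in 10 to 12% gelatin, fix the block overnight and sink it in sucrose. Paraffin is a good alternative if your antibodies suit it.
- For frozen brains, avoid thawing. Cut at 16 to 20 microns, around minus 20°C, directly onto charged or gelatin-coated slides, and dry overnight. Use tape transfer if the core still crumbles. Stereology needs thicker sections, so retain 30 microns for that.
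- Mount and dry any existing floating sections before staining, and extend primary incubation to about 48 hours.
- Try omitting retrieval, since Iba1 and NeuN often work without it. Otherwise use citrate at 70 to 80°C for 30 minutes.
- Reduce autofluorescence with TrueBlack or 0.1% Sudan Black B and far-red fluorophores, or use DAB after peroxidase blocking.

Pilot this on spare sections from a large lesion, then process all groups identically. Record tissue loss per animal, treat missing regions as missing data rather than zero, and compare lesion sizes of included and excluded animals. Iba1 also labels infiltrating macrophages, so report those counts as microglia/macrophages.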